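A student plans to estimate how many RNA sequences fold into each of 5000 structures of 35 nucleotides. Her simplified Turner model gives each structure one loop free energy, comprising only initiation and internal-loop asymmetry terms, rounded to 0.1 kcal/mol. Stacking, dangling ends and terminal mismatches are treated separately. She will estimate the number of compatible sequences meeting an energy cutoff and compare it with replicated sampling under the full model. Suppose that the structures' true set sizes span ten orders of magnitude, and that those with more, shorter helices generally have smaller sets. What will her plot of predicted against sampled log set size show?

I'll start with the sizes involved. There are about 10^21 sequences of 35 nucleotides, and each required pair keeps 6 of 16 base combinations. Going from six pairs to twelve therefore reduces the compatible count by only about 2.5 orders of magnitude. Most of the ten-order spread must come from which compatible sequences actually fold into the structure.

Does her model capture that? Each loop costs roughly 2 to 6 kcal/mol, and each stack typically returns roughly 1 to 3. Splitting a helix loses a stack and adds a loop, so the structure needs several more kcal/mol from its remaining pairs. Far fewer sequences will meet the cutoff, which is the same direction as the true trend.

I wonder whether one rounded loop energy is too coarse. The rounding error is at most 0.05 kcal/mol, roughly a hundredth of a loop penalty. Omitted details, such as special hairpins and sequence-specific small internal loops, can be worth a kcal/mol or more, but the main sequence dependence is retained in her separate stacking, dangle and mismatch terms. Structures with similar loops and helix lengths may cluster, and the omissions will add scatter, but they would need to cause errors of several orders to hide the trend.

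The larger approximation is that meeting a cutoff does not guarantee beating every competing fold. A very lax cutoff would admit nearly all compatible sequences and flatten the plot. At a sensible cutoff, however, stability is a good proxy for winning, and errors of roughly one order are small against a range of ten.

I expect a strong, roughly linear positive relationship, with structures made of many short helices at the lower left and those with fewer, longer helices towards the upper right. The points may be offset from the identity line, depending on the cutoff, and will probably scatter most among the smallest sets.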